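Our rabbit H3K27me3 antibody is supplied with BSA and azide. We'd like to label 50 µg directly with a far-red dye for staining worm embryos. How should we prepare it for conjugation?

Remove the BSA with a small Protein A spin column, since it competes for NHS ester dye and won't come out by desalting. This clears the azide too. Start with 75 to 100 µg if possible to cover losses.

Wash with PBS, elute with 0.1 M glycine at pH 2.8, and neutralize immediately. Glycine and Tris also consume dye, so exchange thoroughly into PBS and concentrate to 1 mg/mL. Add a tenth volume of 1 M bicarbonate, pH 8.3, then label for an hour with a tenfold molar excess of Alexa Fluor 647 NHS ester. Desalt and compare with your indirect stain.

If you only have 50 µg, labeled anti-rabbit Fab fragments or nanobodies avoid cleanup losses because they tolerate BSA. Buying carrier-free antibody is easiest for repeated labeling.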